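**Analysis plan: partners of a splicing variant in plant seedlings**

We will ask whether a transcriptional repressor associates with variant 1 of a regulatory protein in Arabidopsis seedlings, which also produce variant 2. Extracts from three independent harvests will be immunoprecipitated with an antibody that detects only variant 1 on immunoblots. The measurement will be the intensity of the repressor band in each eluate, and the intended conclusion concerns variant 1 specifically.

**Primary comparison.** We will compare repressor recovery from wild-type seedlings with recovery from a line that lacks variant 1 and retains variant 2. Enrichment over IgG alone would miss any capture of variant 2 by the antibody. In human HeLa lysates, one blot-selective PKM2 antibody precipitates PKM1 and partner proteins even without PKM2. That is our reason to check this antibody in plant extracts.

**Measurements.** Each harvest will supply antibody and IgG pulldowns from both genotypes, processed together with equal protein. Inputs and eluates will be blotted for the repressor and each variant. Variant 2 will be probed in eluates regardless of its input signal. We will also compare its input levels between genotypes, since an increase in the mutant could overstate cross-capture.

**Interpretation.** Repressor signal above IgG in the mutant will be recorded as unresolved, without excluding association with variant 1, and we will then try another antibody validated in knockout pulldowns. We will assign the repressor to variant 1 only when it is recovered from wild type, falls to background in the mutant pulldown, and remains in the mutant input.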